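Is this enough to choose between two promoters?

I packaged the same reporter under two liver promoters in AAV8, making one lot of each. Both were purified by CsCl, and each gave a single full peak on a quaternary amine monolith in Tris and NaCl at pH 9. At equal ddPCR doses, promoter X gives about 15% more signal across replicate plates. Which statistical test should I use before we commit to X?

No test on those plates can separate promoter strength from lot quality. Your lots may contain different proportions of full capsids with an externalized VP1 N-terminus. These count in ddPCR, pass through CsCl, and mostly hide in the main peak when magnesium is missing. Deamidation measurements would barely distinguish them.

Rerun both lots with 10 mM MgCl₂ in the equilibration, wash, and gradient buffers, eluting linearly to approximately 250 mM NaCl. The usual 2 mM is unproven with AAV8. Collect the main and late peaks separately, neutralize without delay, and titer each.

If f is the late share of recovered genomes and r is its relative potency, removal raises activity per genome by 1/[1 − f(1 − r)], assuming activities add. A hypothetical f of 0.15 allows up to about 1.18-fold, enough to matter to your ranking.

Measure r yourself, because the evidence that it falls below one is slim. Then compare main-peak pools across several doses, using independently prepared lots as your statistical replicates.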